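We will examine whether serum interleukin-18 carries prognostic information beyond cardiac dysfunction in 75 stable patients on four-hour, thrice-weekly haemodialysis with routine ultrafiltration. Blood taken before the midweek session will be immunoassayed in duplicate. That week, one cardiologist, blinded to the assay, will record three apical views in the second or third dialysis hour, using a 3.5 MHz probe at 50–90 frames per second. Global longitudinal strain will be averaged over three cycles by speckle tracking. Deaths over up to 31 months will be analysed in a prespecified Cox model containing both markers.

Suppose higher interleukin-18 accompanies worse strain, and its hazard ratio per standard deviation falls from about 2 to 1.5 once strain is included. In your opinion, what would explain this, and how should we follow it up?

A hazard ratio shrinks on adjustment when the two markers carry overlapping information about death. Going from 2 to 1.5 removes roughly 40% of the association on the log scale, which fits a link between inflammation and myocardial dysfunction.

Strain depends on loading, so it is reasonable to ask whether imaging during ultrafiltration could produce this pattern. Fluid removal may shift strain by roughly one or two percentage points, but the range from normal to clearly impaired ventricles is several times that, and all these stable patients are imaged in the same window. A shared shift leaves the hazard ratios unchanged, while variable shifts mostly blur strain and make it absorb less of the interleukin-18 association. To create the overlap, the shifts would have to track both interleukin-18 and mortality strongly enough to rival the real differences between hearts, which is unlikely here.

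The best explanation is that part of interleukin-18's prognostic value reflects its association with poorer cardiac function. Inflammation may injure the myocardium, a failing heart may raise interleukin-18, or both may share a cause. The remaining 1.5 suggests additional information, although with perhaps 20 to 30 deaths its confidence interval may well include 1. Follow up in a larger cohort with serial interleukin-18 and strain measurements and recorded causes of death, to establish which changes first and whether interleukin-18 improves prediction beyond strain.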